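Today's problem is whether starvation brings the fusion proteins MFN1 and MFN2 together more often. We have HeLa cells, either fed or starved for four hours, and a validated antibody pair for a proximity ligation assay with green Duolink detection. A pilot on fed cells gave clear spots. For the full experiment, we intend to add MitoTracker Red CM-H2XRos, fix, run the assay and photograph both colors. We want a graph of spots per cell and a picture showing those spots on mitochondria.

Your graph and your picture should come from different coverslips, because loading this MitoTracker before fixation can reduce the number of spots you detect. You might hope that staining everything equally cancels the loss. But uptake depends on membrane potential, which starvation may change, so the groups could lose different fractions.

First, seed parallel counting and localization coverslips for each condition in every independent experiment. Keep the dye off the counting set and its negative controls. These should include primary antibody omission and, ideally, cells lacking one target.

Second, load the live localization set with 500 nM MitoTracker for 30 minutes.

Third, fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Carry them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.

Fourth, take z-stacks through whole cells in the counting set and make maximum projections. Apply one threshold, chosen from the negative controls, and divide total spots by nuclei.

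Fifth, overlay spots on mitochondria in the stained set. Use single planes, since projections can invent overlap. Expect fewer spots here, and leave them off your graph.

Sixth, ask whether starvation simply changed how much mitochondrial material there is. Measure mitochondrial volume per cell in the stained set or, preferably if potential differs, area by immunofluorescence on extra coverslips. If content changes, also report mean dye-free spots per cell divided by mean content per cell.

The evidence for this interference is thin. Its size and cause are unknown, and it is not established for lower doses, other dyes or other detection reagents. If you need both readouts from one cell, first image stained and unstained coverslips identically in every condition. Calculate the loss as one minus the ratio of stained to unstained spots per cell. Combine the readouts only if that loss is similar across conditions and small beside your effect.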